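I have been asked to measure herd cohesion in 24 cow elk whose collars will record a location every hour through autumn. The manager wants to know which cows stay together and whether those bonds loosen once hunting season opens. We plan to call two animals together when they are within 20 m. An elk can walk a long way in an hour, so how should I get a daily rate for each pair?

Hourly fixes will miss brief meetings, so I will fit a continuous-time correlated random walk to each cow and predict her position every minute. For simulated random movement, position error becomes considerable once fixes are over half an hour apart. How well my hourly tracks work will depend on how these elk move.

It is tempting to treat the predictions as the original contacts plus some extras. But in one wild pig population on 30-minute fixes, interpolation finds more contacting pairs while lowering the rates of some group-mates, and some mule deer pairs decline too. I don't know whether elk do, and an unnoticed decline could pass for a loosening bond. So I need both sets of rates.

My window will be one hour, to match the collars. For each pair, an hour gets a raw score of 1 if the fixes are within 20 m, and an interpolated score of 1 if any predicted minute is. Otherwise it gets 0. I will divide contact hours by monitored hours each day, then count the pairs gained, lost, increased and decreased. This table matters most, because a herd average lets gains hide losses.

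If any rates drop, I will take a few affected pairs that are often together and rescore them with identical fixes, timestamps, distance threshold, time tolerance and daily denominator. Then I will look up each raw contact and ask whether any predicted minute in that hour also shows contact.

If nearly all do, the shortfall came from my scoring or aggregation, and I can use the consistently scored interpolated rates. If many are gone and the fitted positions have separated, the fit is removing them. For any pair whose losses outlast the rescoring, the manager gets both rates, before and after opening day.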